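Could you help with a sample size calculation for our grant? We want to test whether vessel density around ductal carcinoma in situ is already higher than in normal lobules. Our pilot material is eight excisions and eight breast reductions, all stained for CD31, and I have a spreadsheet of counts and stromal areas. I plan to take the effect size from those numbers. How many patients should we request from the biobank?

Recount the pilot first, because an inflated difference would leave you underpowered. Normal lobular capillaries can be mostly CD36-positive with neither CD31 nor von Willebrand factor detectable. Invasive carcinoma vessels favor CD31 and largely lack CD36, while in situ lesions have both patterns.

Label CD31 and CD36 together on fresh sections. Disregard fat cells, and confirm CD36-only profiles through luminal red cells and surrounding laminin. Tally every vessel with either label once per stromal area. Reports conflict across labs, so compare this against your CD31 tally. Calculate sample size from the revised patient-level variance and a conservative revised difference.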